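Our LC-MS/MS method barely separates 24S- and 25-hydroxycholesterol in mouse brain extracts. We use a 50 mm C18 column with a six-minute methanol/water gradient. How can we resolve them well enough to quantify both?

My first move would be to replace some of the methanol with acetonitrile and run a nearly isocratic hold on a longer column. A six-minute gradient on 50 mm gives these isomers little chance to separate.

1. Use a 100 to 150 × 2.1 mm C18 with sub-2 µm or core-shell particles, at about 0.3 mL/min.
2. For underivatised sterols, start around 75 to 80% organic with 0.1% formic acid, adjusting until the pair elutes at 8 to 12 minutes. Compare methanol, acetonitrile and a 1:1 blend, checking sensitivity too.
3. Try 15, 25 and 40 °C, since cooling often helps.
4. Inject 2 to 5 µL in solvent no stronger than the starting mobile phase, and finish each run with a strong wash to clear cholesterol.

In brain, 24S-hydroxycholesterol can exceed 25-hydroxycholesterol a hundredfold or more, so optimise with a realistically lopsided standard mix. Aim for resolution of at least 2, and don't rely on MRM selectivity, because they share water-loss ions. Use a deuterated internal standard for each, and inject a dilution for 24S if it saturates.

If they still overlap, try a phenyl-hexyl or biphenyl column. If sensitivity is limiting, picolinyl ester derivatisation helps, though you'll need to reoptimise the separation. Add BHT during extraction, because cholesterol autoxidation creates 25-hydroxycholesterol.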